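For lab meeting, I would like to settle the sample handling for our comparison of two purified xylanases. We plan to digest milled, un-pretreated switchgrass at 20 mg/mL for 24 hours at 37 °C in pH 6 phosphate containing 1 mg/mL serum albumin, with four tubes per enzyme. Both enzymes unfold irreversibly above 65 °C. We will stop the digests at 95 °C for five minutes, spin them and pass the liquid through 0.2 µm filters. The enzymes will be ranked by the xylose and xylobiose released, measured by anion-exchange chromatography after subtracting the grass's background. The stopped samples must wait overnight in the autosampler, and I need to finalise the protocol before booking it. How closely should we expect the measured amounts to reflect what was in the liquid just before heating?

My first thought is that they should match closely, but I want to see what could change after the tubes leave 37 °C.

The enzymes may speed up while warming, though a minute or so is negligible against 24 hours, and irreversible unfolding rules out their recovery overnight. Five minutes at 95 °C and pH 6 is too mild for appreciable xylan hydrolysis. Albumin and phosphate make me wonder about Maillard losses and isomerisation, but both should be slight under those conditions. Heat may extract more sugar from the grass, which an identically treated blank covers.

Neither sugar should stick much to precipitated albumin or the filter. Microbes from the grass could consume sugar during digestion, but that precedes the moment in question, and heating and filtration make overnight consumption unlikely.

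That leaves the column, and here I need to consider what the enzymes actually released. Un-pretreated switchgrass retains its xylan acetyl esters, so some soluble product is probably acetylated xylobiose or xylose. Those esters should largely survive brief heating at pH 6. However, anion-exchange sugar analysis normally uses strongly alkaline eluent, which rapidly strips them. Acetylated products could therefore be counted as the plain sugars. The grass blank cannot correct this, because they only dissolve when enzyme is present, and the contribution could differ if one xylanase tolerates acetyl groups better.

I would keep the handling and book the autosampler, reporting the results as xylose and xylobiose after alkaline deacetylation. I am fairly confident that heating and waiting will change those totals little, probably less than the scatter among your four tubes. The readings may nevertheless exceed the free, unsubstituted sugars present before heating, particularly xylobiose, by an amount I cannot estimate from these details, so the ranking should be read as including their acetylated forms.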